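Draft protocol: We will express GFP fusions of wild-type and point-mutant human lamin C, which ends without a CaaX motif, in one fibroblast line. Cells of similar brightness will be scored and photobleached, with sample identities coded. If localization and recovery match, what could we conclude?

Comments: Scorer bias is covered by the coding.

Normal appearance after a single disruption is ambiguous whenever a backup could produce it. Arabidopsis mutants with impaired cell-to-cell movement still spread a silencing RNA around veins, probably through sap and less affected channels. In B-type lamins, a farnesyl anchor can likewise keep a defective protein immobile at the rim. That requires CaaX, which lamin C lacks.

Pairing farnesylatable and nonfarnesylatable constructs, necessary for anchored lamins, therefore adds nothing here. Proceed as drafted:

1. Score about 200 cells per construct at 24 and 48 hours.
2. Compare photobleaching recovery within matching compartments.
3. If the proteins agree, report no detectable change in localization or mobility in these cells.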